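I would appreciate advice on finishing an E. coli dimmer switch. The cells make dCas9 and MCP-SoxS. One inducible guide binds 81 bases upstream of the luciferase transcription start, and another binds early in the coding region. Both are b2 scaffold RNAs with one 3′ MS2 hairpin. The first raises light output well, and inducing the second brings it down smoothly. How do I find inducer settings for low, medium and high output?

Your constructs are ready for a normal two-inducer titration. The design I would worry about pairs an MS2 activating guide with a plain sgRNA, which seems to monopolise dCas9 and can remove much of the activation even when it binds no DNA. Your guides already have the same scaffold, so that imbalance should not arise. The downstream one can repress while recruiting SoxS, so leave its hairpin in place.

Set up a grid of inducer concentrations, including zero for each, in replicate cultures. Read luminescence at a consistent growth stage, subtract blanks and divide by cell density. Choose the lowest doses that give your three desired outputs, and confirm them on another day. You can read the decline as ordinary repression.

Behaviour varies between labs, and very high levels of any guides can saturate dCas9, so include one routine control at your final settings. Use a reporter without the downstream site and check that the second inducer leaves its output unchanged. If output dips, use less of that inducer and confirm that you still get enough dimming.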